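Dear Mira,

Seeing shrunken nerve endings in a fly whose smell neurons have been silenced, you might conclude that signalling maintains their size. But the silencing protein also damages axons, especially in young adults and at high levels. A dose suited to one recipient can injure another, and the injury passes for a finding. Now to your plan.

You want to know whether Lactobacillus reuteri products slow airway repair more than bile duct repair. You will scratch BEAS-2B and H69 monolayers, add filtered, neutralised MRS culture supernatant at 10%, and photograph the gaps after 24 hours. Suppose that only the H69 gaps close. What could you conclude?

You too are giving unlike recipients one dose, and cells pushed beyond their tolerance fail at any task. Here the broth is the damaging agent, and BEAS-2B is the young fly. An open gap could mean dying cells, which you would misreport as bacterial inhibition of repair.

Plain MRS can halve the MTT viability signal of BEAS-2B at about 3% in a day, against about 33% for H69. Even a matched control cannot rescue your dose. Titrate uninoculated, pH-matched broth on both monolayers, halving from 4% to 0.0625%. Then scratch and compare them, each beside its broth control, at a concentration that leaves both about 90% viable, even if that is well below 1%.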